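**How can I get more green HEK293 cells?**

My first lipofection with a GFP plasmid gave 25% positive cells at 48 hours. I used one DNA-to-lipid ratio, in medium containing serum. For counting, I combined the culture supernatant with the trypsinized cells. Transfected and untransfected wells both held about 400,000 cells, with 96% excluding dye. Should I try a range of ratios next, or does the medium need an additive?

Your counts include the floating cells, yet both number and viability match the untransfected wells. Lipofection is therefore costing you essentially no cells. When it triggers heavy apoptosis, a pan-caspase inhibitor such as Q-VD-OPh, added shortly before the complexes and left in, can improve survival and expression. You have no such loss to rescue.

Go ahead with the ratio series. Hold the DNA constant, vary the lipid across the manufacturer's recommended range, and keep whichever condition gives the most living green cells.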